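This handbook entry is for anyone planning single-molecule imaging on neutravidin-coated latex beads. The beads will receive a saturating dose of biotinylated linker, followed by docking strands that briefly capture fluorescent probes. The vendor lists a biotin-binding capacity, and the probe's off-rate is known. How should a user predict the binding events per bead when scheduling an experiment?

Count sites on one batch before scheduling. Similarly loaded Dynabeads MyOne Streptavidin C1 show about a thousandfold fewer accessible sites than capacity. Whether neutravidin beads follow suit is unsettled, but that would leave your movies nearly empty.

1. Merge consecutive-frame detections and subtract a noncomplementary control, so you count specific events.
2. Simulate binding with your off-rate and the origami on-rate, 10⁶ M⁻¹ s⁻¹, to find the site number reproducing each bead's events.
3. Keep capacity if the two roughly agree. Otherwise, schedule from your count and that on-rate, since together they reproduce your signal.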